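How much of a specimen must survive for it to be measured? Near-boiling water kills a nematode, and might be expected to extinguish its fluorescent proteins. Yet after a brief dip, reporters anchored in membranes generally stay bright and in position, while the gut's obscuring glow largely disappears by an unknown mechanism.

Similarly, a detergent gel should apparently strip DNA from the protein p53, since the fixative glutaraldehyde barely reacts with double-stranded DNA. Nevertheless, short labelled DNA travels with the mildly fixed protein, whether bonded or merely trapped. In each case, plausible chemistry argues against a measurement that works.

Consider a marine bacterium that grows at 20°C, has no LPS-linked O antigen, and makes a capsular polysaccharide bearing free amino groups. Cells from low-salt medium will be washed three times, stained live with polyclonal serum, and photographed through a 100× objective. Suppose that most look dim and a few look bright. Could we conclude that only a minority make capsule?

The protocol keeps its specimen untreated, as though that guaranteed the fullest signal. Such caution can discard information, because the detected feature may tolerate processing that the organism cannot. Here the antibody's binding sites stand where the reporter and labelled DNA stood, and formalin is the avoided treatment. There is also a cost that neither analogy predicts: unfixed capsule may detach in the washes, making producers look like nonproducers.

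The conclusion is therefore unsupported. Deep-rough cells with an amino-bearing capsule can stain faintly and inconsistently alive, yet bind polyclonal serum strongly when fixed first, probably because formaldehyde ties the polymer down through those amino groups. To learn whether this marine species behaves likewise, pellet part of each culture gently and, without washing, agitate it overnight at room temperature in PBS with 0.5% formalin. Then wash and stain it beside live cells, including preimmune serum and a polymer-negative strain. If handling caused the dimness, many more fixed cells should be bright, with the controls still dark.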